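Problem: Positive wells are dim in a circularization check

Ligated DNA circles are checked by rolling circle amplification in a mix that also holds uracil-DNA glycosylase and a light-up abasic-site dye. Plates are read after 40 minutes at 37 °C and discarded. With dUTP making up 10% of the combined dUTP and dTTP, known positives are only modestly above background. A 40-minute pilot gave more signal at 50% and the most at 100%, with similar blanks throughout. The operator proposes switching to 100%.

The brightest dUTP fraction in these reactions depends on when the fluorescence is read. Abundant uracil supplies labeling sites quickly and keeps high fractions in front for approximately 100 minutes. With prolonged incubation, fractions under about 2% can pass them, perhaps because their labels are less crowded. A brief pilot is therefore misleading when it is used to design a run lasting several hours or overnight.

Here the plates are read at 40 minutes, well before any expected crossing, and the pilot lasted just as long as the assay. Its ranking applies directly. Go ahead with 100% dUTP, using the ordinary checks for a recipe change.

1. Replace all the dTTP with dUTP, keeping their combined concentration as it was in the pilot. For a 1 mM pool, use 1 mM dUTP and no dTTP.
2. Leave the other nucleotides, polymerase, glycosylase, dye and temperature unchanged, so that the working mix matches the one that was tested.
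3. On the first plate, include replicate known positives, wells without circles and a dUTP-free reaction. The wells without circles reveal signal that does not depend on the template, and the dUTP-free reaction gives the dye background.
4. Start the wells in a consistent order and read them at 40 minutes. Signal may still be climbing then, so uneven timing adds scatter. Make sure the brightest wells do not saturate the detector.
5. Subtract the dUTP-free value and confirm that the positives stand clearly apart from the wells without circles.
6. Reset the pass threshold using the new controls, and write both the fraction and the reading time into the protocol.

There is no need for an overnight time course or a fine series around 1%. Whatever the curves might do hours later has no bearing on a plate that has already been read, and so little uracil would probably make these wells dimmer.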